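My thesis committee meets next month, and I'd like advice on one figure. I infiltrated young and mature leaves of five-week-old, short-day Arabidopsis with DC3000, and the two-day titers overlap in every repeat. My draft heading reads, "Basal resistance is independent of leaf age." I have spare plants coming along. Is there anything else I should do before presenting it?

Change the heading to "Wild-type DC3000 grows similarly at both leaf ages," then use the spare plants to test a coronatine-deficient mutant. Young leaves can support more of that mutant even when wild-type titers are identical. Coronatine probably levels the comparison by turning down salicylic acid defenses after entry, so bypassing stomata doesn't protect you. Not every lab sees this, which is why you should check your own plants.

Obtain an established mutant and run it beside its parent. Choose leaves beyond leaf ten, pairing full-sized, nonsenescent leaves with ones still dividing over most of the blade. Deliver each strain at OD600 0.0002 in 10 mM MgCl₂ and confirm that starting counts agree. At 48 hours, take eight four-disc pools per age and strain, with each disc from a different leaf. Do this three times independently.

Plot the young-minus-mature difference in mean log₁₀ CFU/cm² for each strain with confidence intervals, and test the age × strain interaction. If young leaves carry more bacteria only with the mutant, your figure instead shows mature-leaf resistance that wild type defeats.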